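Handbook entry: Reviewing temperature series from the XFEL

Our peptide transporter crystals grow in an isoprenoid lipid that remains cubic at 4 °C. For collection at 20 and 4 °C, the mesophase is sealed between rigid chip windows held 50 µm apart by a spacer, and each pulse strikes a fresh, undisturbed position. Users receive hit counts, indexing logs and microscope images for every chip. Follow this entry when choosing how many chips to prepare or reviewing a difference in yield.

The spacer sets the sample thickness at both temperatures. Cooling can lengthen the beam path when cubic phase is freely extruded, because a stiffened stream widens and forms lumps under the pulses. A sealed chip has no such stream, so the ordinary procedure applies without a width correction.

1. Start the cold budget from the warm yield. Equal loading and thickness should put about the same number of crystals in each shot.
2. Divide the required indexed patterns by the indexed patterns per chip, and add spares, because loading varies.
3. If hit rates differ, compare crystal counts in the microscope images, then beam intensity and hit-finder settings. These affect how many crystals are struck and detected.
4. If indexing worsens at a similar hit rate, check detector geometry, spot shape and unit cell, since calibration or the crystals may have changed.
5. Look for sharp wide-angle rings, which reveal ice or crystallized lipid.
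6. Merge the same number of patterns from each temperature, because statistics improve with pattern count alone.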